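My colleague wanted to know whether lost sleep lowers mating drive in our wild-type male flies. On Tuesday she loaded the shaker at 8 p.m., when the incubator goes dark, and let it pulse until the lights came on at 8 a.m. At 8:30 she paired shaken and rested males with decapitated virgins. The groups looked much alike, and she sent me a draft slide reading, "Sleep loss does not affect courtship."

Courtship scores after deprivation reflect both how long males were kept awake and when the treatment ended. Twelve hours ending at dawn usually leaves them near normal, so her slide should claim only that this schedule had no obvious effect. Midnight to noon should lower courtship, and sixteen hours should depress it severely. Morning arousal could be hiding tiredness, but that idea is untested.

I recommend repeating with three groups of about 24 males. Leave one undisturbed. Shake another from 8 p.m. to noon for 15 seconds a minute, and the third from 4 a.m. to noon for 30 seconds a minute. Assay all three for ten minutes at 12:30.

The third group matters because a longer run also inflicts more jostling. Both shaken groups receive 240 minutes of it, so a deficit mainly in the sixteen-hour group argues for prolonged sleep loss.

She should also confirm that the males still walk and that identically treated siblings sleep extra afterward. These timings are not established across strains, so her first repeat is a pilot.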